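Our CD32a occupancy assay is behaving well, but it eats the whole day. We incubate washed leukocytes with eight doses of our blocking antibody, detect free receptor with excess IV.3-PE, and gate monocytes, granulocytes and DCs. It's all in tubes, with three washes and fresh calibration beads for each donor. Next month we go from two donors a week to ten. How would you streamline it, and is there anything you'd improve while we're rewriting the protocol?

I'd move to 96-well plates and run the beads once per acquisition day, since they calibrate the instrument rather than the donor. Percent occupancy is a ratio, so you only need beads if you also report sites per cell.

Run five donors on each of two days, one per row, with eight doses, no drug, a saturating drug control and a PE FMO. Start with about 500,000 leukocytes in 50 µL per V-bottom well, or more if DC counts are low. Add doses from a master dilution plate with a multichannel, and combine IV.3-PE and the gating antibodies in one cocktail. Try two 200 µL washes at 400 g for three minutes, then use a plate loader. If acquisition is the bottleneck, validate fixing in 1% formaldehyde and reading the next morning.

The main improvement is checking that detection doesn't understate occupancy, because your blocker can dissociate during washes and excess IV.3 can replace it. Compare 15, 30 and 60 minutes of staining on ice at a half-blocking dose. If free signal climbs relative to the no-drug well, shorten the stain and use the lowest saturating IV.3 concentration. A noncompeting CD32 antibody, if available, would also reveal receptor internalisation.

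Excess IV.3 may also read CD32b on some DCs as free CD32a. This isn't seen in every lab, so try unlabelled aglycosylated 2B6 (anti-CD32b) at 10 µg/mL for 15 minutes on ice before detection. If DC signal drops while monocytes hold steady, include it in every well.

Before switching, compare tubes and plates on three donors, watching EC50 and granulocyte recovery. Keep deep-well blocks as your fallback if recovery suffers.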